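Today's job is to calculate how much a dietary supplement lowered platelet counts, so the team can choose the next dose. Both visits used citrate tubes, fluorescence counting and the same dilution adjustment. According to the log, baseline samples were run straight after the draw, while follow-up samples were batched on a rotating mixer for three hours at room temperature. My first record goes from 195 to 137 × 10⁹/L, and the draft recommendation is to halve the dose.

I cannot attribute that fall to the supplement yet. Gentle rotation clumps citrated platelets, costing about 30% over three hours, twice the stationary loss. My usual 10–20% allowance would leave a spurious effect.

Here, 137 / 0.70 ≈ 196, which is normal and essentially unchanged. That is only an estimate, since individual losses vary, so I will request immediately counted citrate redraws before advising on dose.

For future projects, I prefer EDTA throughout, barring EDTA-dependent clumping, because rotation hardly affects it. Magnesium sulfate is stable standing but would fall similarly on this mixer.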